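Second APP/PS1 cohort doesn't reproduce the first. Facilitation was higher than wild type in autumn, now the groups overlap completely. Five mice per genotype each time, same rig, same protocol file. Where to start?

Start by plotting both cohorts as one point per mouse. My best bet is sampling variation, since with five per genotype, one or two animals can create or hide an effect. Fit genotype, cohort and their interaction, because the cohorts may not actually disagree beyond chance.

Then see which group moved. If wild types shifted, check ACSF calcium and magnesium, bath temperature, slice health and first response size, none of which the protocol file controls. If the transgenics shifted, compare age, sex and breeding background, regenotype, and measure amyloid in any saved tissue. Low amyloid levels may raise release and higher levels reduce it, though this varies between labs.

If nothing turns up, report both cohorts together. Should the claim matter, run a third, blinded and interleaved, powered for the pooled effect, as autumn's was probably an overestimate. Check that cohort with FM1-43 imaging too, since unchanged facilitation doesn't exclude altered release.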